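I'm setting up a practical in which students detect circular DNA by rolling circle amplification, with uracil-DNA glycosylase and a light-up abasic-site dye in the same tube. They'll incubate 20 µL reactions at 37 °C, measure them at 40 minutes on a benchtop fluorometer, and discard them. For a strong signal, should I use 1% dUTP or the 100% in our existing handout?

Whenever a recipe takes an ingredient to its ceiling, it's sensible to ask whether it has passed the point of helping. Too many capture beads, for instance, can reduce the signal in transfer RNA analysis, possibly by obstructing digestion.

Uracil can be overdone too, probably because crowded dyes quench one another. But sparse labelling needs time to gain the advantage. High fractions stay ahead for roughly 100 minutes, and fractions below about 2% come out brighter only after extended incubation.

Your students finish at 40 minutes, comfortably within the period when making dye sites quickly pays off. Choosing 1% would give them a weaker signal. Stay with the handout's 100%, include your usual blank, and have everyone read at the same elapsed time.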